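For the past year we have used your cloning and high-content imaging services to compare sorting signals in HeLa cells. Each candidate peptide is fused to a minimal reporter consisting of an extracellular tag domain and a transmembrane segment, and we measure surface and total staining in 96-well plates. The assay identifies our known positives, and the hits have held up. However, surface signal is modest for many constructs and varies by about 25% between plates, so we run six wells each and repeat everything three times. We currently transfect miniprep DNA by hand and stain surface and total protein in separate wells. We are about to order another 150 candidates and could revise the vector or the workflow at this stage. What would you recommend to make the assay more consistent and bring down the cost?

We would first measure surface and total protein in the same well. Stain the tag on intact cells, fix, permeabilize, and stain in a second color with a noncompeting antibody. Per-cell ratios within a fixed expression window remove much of the transfection variation, and you halve the wells.

Before ordering, check the reporter's cytoplasmic junction. If candidates follow the transmembrane segment directly, it may lack the basic residues that support anchoring and surface delivery, making results depend partly on each peptide's charge. In that case, add a constant native juxtamembrane stretch and short spacer. If those are present, try an established scaffold such as CD8 alpha or CD25. Pilot old and new backbones with about eight constructs, including known positives and the empty reporter, since spacing can alter sorting. ER staining of the empty reporter would implicate the backbone.

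For transfection, use normalized, low-endotoxin DNA, starting at 50 to 100 ng per well, and dispense one reagent master mix automatically. Fill edge wells with buffer and normalize every plate to shared positive and empty-reporter controls. Single-site stable integration is the fallback if variation persists.

If the pilot supports it, move to three wells in two independent runs, reserving a third run for hits and borderline candidates. That takes the main screen from at least 2,700 wells to 900.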